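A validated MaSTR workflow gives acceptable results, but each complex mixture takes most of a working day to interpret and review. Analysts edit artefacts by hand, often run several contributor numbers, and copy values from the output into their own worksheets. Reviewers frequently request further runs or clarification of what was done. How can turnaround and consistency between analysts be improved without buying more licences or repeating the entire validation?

I would start by agreeing edits, contributor number and propositions before anything is run, since late disagreement probably causes most of your rework.

1. Audit ten recent cases for hands-on time, run time and reasons for reviewer requests, to confirm where the day goes.
2. Introduce a ten-minute second-analyst check of the run plan, before comparison with the person of interest.
3. Write a one-page artefact guide with example images and reason codes, leaving modelled stutter in the input.
4. Default to one contributor number. Define what triggers an alternative, such as a count resting on one ambiguous peak, and how both results get reported.
5. Replace copying with a locked spreadsheet or script that reads exported results, or simply attach the MaSTR report. Name "Overall LR" as the value to report, after confirming your version's definitions, because the Simple LR can falsely support inclusion when a run assumes too many contributors.
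6. Standardise the review packet: electropherogram, edit log, rationale, settings, diagnostics and a list of every run. Reviewers requesting more should state what conclusion could change.
7. Queue long runs overnight using saved protocols.

These changes generally need only documented, targeted verification, agreed with your quality manager. Reprocess five to ten validation mixtures and check imported values field by field. Leave thresholds, models and MCMC settings alone, since changing them requires further validation.

After a month, repeat the audit and give everyone the same two mixtures blind. Any disagreement shows which rule needs tightening.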